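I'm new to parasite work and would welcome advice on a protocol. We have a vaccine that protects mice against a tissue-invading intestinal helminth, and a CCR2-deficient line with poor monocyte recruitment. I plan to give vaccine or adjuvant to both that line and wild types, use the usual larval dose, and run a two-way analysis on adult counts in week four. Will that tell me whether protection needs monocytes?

Design it so that you still get an answer if the unvaccinated knockouts are gone. With H. polygyrus, an ordinary 200-larva dose can kill them with bowel haemorrhage on days 7–9, as worms leave the wall. Their vaccinated counterparts can stay alive and eliminate the parasite. Three groups cannot support your interaction test.

First, try your dose in a handful of unvaccinated knockouts, since little is known about variation between colonies or doses. Settle humane endpoints in advance. During days 6–10, look closely for weight loss, pallor, hunching and bloody faeces, and open the gut of any casualty.

Should losses appear, move that group and matched comparators to days 5–6. You will learn about establishment and cell recruitment, though not clearance. Lowering everyone's dose might also work, but requires another pilot.

For the late result, estimate the burden difference between vaccinated knockouts and vaccinated wild types with a confidence interval. Retain wild-type adjuvant mice as your infection control. Publish survival next to the counts, and list any vanished group as unavailable.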